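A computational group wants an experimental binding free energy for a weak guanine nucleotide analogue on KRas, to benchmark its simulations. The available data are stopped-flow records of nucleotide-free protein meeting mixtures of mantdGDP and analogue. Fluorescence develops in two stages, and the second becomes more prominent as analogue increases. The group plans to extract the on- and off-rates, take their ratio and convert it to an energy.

A quick calculation could give the wrong energy by counting slowly converting protein as analogue-bound protein. To see why, consider both ligands in excess. Probe M beats competitor C to an available site with probability

p = kon,M[M]/(kon,M[M] + kon,C[C]).

If only a fraction f of the protein can bind immediately, the fast share of the signal is fp. The slow-to-fast ratio is then (1 − fp)/(fp). With equal competition and f = 0.75, which is plausible for empty KRas, that ratio is about 1.7 instead of 1. Assuming f = 1 inflates kon,C by that factor. Conversion slower than replacement should also lower the fitted koff,C. Both predicted errors exaggerate affinity.

Setting [C] = 0 makes p = 1 and exposes the protein's own contribution. Since the non-binding state is only inferred, record this full-length control on the same preparation and fit one-step binding numerically. If a slow rise remains unexplained, add reversible conversion to competent protein, starting at equilibrium. Fit the control and competition records with shared constants, then calculate Kd = koff,C/kon,C and ΔG° = RT ln(Kd/1 M).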